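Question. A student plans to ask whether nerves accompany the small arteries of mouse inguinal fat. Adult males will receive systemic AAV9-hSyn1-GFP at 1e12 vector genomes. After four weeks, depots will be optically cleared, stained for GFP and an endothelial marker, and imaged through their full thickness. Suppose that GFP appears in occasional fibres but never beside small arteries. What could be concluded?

Model answer. Deep fibres being out of view is an unlikely explanation, because the tissue is cleared and imaged throughout.

The weakness is that a construct trusted from other settings is expected to reach every member of a group in this one. Any members that it misses keep their place and function while being left out of the explanation. Fungal geneticists meet this when a construct silences several related genes in culture, but some escape inside the host plant, possibly through cross-regulation, making the family seem unnecessary.

Here the group is the depot's axons, and the construct is trusted because hSyn1 is called pan-neuronal. Unlabelled fibres could surround every artery while the student declares the vessels free of nerves. The result would show only that no reporter-positive axons were detected there.

In inguinal fat, this vector can miss axons containing tyrosine hydroxylase (TH) and those containing CGRP, even though most of the nerves express synapsin. Nobody knows why, and staining for GFP does not restore them. Experience varies between laboratories, so the student should co-stain for TH and CGRP and measure the labelled fraction of each around vessels. For the main experiment, use AAV9-EF1α at 1e12 vector genomes, retro-orbitally, with a four-week wait. It labels both classes and gives less non-neuronal signal than CAG. Identify axons by the counterstains, measuring segments that lie clear of fluorescent cells.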